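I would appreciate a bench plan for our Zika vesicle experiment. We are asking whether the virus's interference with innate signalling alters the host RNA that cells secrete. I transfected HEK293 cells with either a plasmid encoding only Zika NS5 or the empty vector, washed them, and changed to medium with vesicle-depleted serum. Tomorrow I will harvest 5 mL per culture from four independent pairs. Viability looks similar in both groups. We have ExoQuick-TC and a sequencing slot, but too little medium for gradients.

You can use ordinary precipitation. What would change my advice is the presence of virions. Zika-infected cultures release particles that end up in the vesicle pellet, adding genomes and possibly host RNA of their own. For scarce medium of that kind, I would pilot an hour at 56°C with RNase A already added, since flavivirus particles tend to break down under heat more readily than vesicles.

Your plasmid encodes only NS5. Without a viral genome or structural proteins, these cells cannot assemble virions, so that treatment would have no target and might cost you some cargo. Proceed as follows.

1. Collect the same volume from every culture and keep it on ice. Count the cells, record their viability, and save a lysate to confirm NS5 expression.
2. Centrifuge at 3,000 × g for 15 minutes, and move the supernatant to a clean tube without disturbing the debris.
3. Mix in 1 mL of ExoQuick-TC per 5 mL of medium and refrigerate overnight. Include a tube of unused medium to reveal the serum background.
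4. Pellet at 1,500 × g for 30 minutes. Aspirate, spin for another 5 minutes, and remove the remaining liquid.
5. Reserve a small portion for electron microscopy and for CD9, CD63 and Hsp70 blots.
6. Lyse the remainder in a guanidinium reagent and purify total RNA, keeping the small RNA fraction. Include a DNase step, as you would after any plasmid transfection.
7. Assess the RNA with a sensitive assay, and prepare all eight libraries together with a low-input kit.
8. Compare NS5 with empty vector, including the pairing in your model and correcting for multiple testing.

Report the differences as effects of NS5 expression on RNA in a mixed extracellular vesicle preparation.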